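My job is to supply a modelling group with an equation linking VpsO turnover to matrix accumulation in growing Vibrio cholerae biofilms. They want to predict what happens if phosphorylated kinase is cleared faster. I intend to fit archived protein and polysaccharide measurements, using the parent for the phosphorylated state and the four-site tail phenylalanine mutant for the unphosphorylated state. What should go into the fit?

These measurements come from cells whose tail residues were replaced, which can do more than remove phosphate. In one strain at least, that replacement lowers output while a dead kinase with an intact tail raises it. My proposed fit would make phosphorylation stimulatory when it is inhibitory overall, corrupting the clearance prediction.

I need data with the tyrosines preserved: parent, dead kinase, phosphatase mutant and double mutant, each with phosphotyrosine and VpsO levels, since abundance shifts too. I will fit the phosphorylation term to those and leave the four-site mutant out.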